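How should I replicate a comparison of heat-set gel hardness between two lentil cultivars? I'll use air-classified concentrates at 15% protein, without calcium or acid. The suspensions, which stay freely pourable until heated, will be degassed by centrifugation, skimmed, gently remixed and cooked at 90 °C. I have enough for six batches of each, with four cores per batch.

Before counting replicates, I ask whether the score could differ for an incidental reason, since repetition would only make that bias look convincing. With heated gels the candidate is air. A suspension that has already gelled weakly holds bubbles through centrifugation, and cooking turns them into voids that probably lower hardness.

Yours remain liquid during degassing, so bubbles can rise and be skimmed off. The routine preparation is suitable. Make all six batches per cultivar independently, and alternate cultivars across cooking runs. Average the four cores within each batch, then compare the two sets of six means, reporting the difference with its confidence interval.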